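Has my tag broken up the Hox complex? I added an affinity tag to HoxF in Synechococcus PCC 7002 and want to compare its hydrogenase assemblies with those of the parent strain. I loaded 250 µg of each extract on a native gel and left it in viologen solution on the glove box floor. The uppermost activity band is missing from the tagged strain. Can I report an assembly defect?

Rerun both strains and stain under 100% H2 before deciding. Your box's few percent hydrogen can leave an intact, major complex unstained. Seal the gel in anoxic buffer with 1 mM benzyl viologen, flush with pure H2 at a vented station, and keep it under that gas until no new bands develop. Evidence for this is limited, so compare a box-gas duplicate with matching load, dye and time. If the band stays missing, check whether subunits actually shift across the sliced lane before claiming disassembly.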